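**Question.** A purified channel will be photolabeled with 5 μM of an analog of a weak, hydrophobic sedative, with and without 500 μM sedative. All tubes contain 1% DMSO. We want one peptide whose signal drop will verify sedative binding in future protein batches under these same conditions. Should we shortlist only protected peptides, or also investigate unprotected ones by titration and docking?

**Model answer.** Solvent could alter labeling, but it is matched throughout. The shortlist does resemble a filter that loses unusual positives. Real sites can stay labeled at 100-fold excess, possibly because the probe binds more tightly, so a protection rule can leave a binding map incomplete.

That loss matters only if the rejected sites could serve the purpose. Here the readout is the drop itself. A peptide that doesn't respond under these conditions is useless as a reporter, however real its pocket.

Shortlist the protected peptides. Calculate labeled peak area over labeled plus unlabeled area, in replicate, and choose a well-detected peptide with a large, reproducible decrease.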